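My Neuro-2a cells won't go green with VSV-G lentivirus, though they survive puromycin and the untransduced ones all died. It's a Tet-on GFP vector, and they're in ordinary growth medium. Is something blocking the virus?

Probably nothing is blocking it: a Tet-on vector needs doxycycline to switch GFP on, and ordinary growth medium doesn't supply it. Your cells survived puromycin while the controls died, which is good evidence that the virus got in. The resistance gene usually has its own constitutive promoter, so it works while GFP stays off.

Split some cells into wells with 0, 0.1, 0.5 and 1 µg/ml doxycycline. You should see green by 24 hours and a stronger signal by 48 to 72 hours. Replace the doxycycline every two days, and use flow cytometry if you can, since it picks up dim cells that you'd miss by eye.

If they stay dark, check these in order:

1. The cells may lack rtTA, the activator that doxycycline works through. Look at the map now for rtTA, Tet-On 3G or Tet3G. All-in-one vectors carry it, but two-vector systems need a second virus with a different selection marker. Transiently transfecting an rtTA plasmid and adding doxycycline is a quick test.

2. The doxycycline may have degraded. Make a fresh 1 mg/ml stock in water, filter it, and keep aliquots at -20°C away from light.

3. The construct may be faulty. Transfect the transfer plasmid into 293T cells, with rtTA if needed, and compare wells with and without doxycycline. If they don't go green, sequence the plasmid.

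4. The inducible promoter may be silenced, which can happen over long culture even while cells stay resistant. Suspect this if the plasmid works but your cells induce weakly or patchily. Go back to an early passage or transduce afresh, then sort the cells that turn green after a short induction.

Freeze a few vials of the selected pool now, and maintain your stock without doxycycline. If you see some green in the uninduced well, try tetracycline-free serum, since ordinary serum can contain enough to cause leaky expression.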